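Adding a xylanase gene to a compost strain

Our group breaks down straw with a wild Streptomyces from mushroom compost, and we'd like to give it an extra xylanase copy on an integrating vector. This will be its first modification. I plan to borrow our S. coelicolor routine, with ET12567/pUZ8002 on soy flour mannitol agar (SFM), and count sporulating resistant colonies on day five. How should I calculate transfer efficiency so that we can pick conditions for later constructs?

Divide exconjugants by recipient colony-forming units, and record raw counts too. Fewer spores can improve the frequency while giving fewer clones, so go by count if you just need the strain.

The larger risk is that your borrowed routine leaves nothing to count. In a wild strain, the agar alone can separate success from total failure, even when growth looks healthy. Divide your very first mating between SFM and casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar in one liter, pH 7), supplementing each with 10 mM MgCl₂. Support for this comes from very little strain diversity, so treat neither as the sure winner.

Try S17-1 beside your usual donor on both. Unlike S. coelicolor, your strain may accept methylated DNA, and the gain can exceed tenfold.

Counting only sporulating colonies on day five could also miss real exconjugants. Allow at least ten days, and move shiny, creamy ones to selective plates without extra magnesium or calcium, where they may sporulate again. Trust the counts once plasmid-free donor controls are blank and PCR confirms integration.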